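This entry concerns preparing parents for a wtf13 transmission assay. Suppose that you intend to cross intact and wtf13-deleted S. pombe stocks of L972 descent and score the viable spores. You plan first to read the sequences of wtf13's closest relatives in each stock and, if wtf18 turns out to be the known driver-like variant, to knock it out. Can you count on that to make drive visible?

Yes, for wtf13 in these stocks this is an established fix. The variant, wtf18-2, arose spontaneously and makes an antidote that rescues the spores inheriting it. With a copy in each parent, wtf13 reaches only about half the viable spores. With no copy in either, it reaches nearly nine tenths. The removal must be complete, because leaving it in the driver parent holds transmission near three quarters. Sequence the whole antidote-only paralogs from the very colonies you will mate, delete wtf18-2 from every carrier, and set up the cross.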